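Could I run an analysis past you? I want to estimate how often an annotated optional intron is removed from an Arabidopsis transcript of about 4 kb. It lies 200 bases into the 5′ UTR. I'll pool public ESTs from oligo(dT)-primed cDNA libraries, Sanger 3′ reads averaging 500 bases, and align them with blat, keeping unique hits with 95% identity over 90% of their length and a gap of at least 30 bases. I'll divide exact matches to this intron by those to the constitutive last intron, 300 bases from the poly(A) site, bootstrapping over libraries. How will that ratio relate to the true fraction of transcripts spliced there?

Dividing an optional junction's count by a constitutive junction's count works when both have a similar chance of being read. That is roughly true of evenly covered, randomly fragmented RNA, or of junctions close enough to share reads. The question is whether these ESTs sample the two positions equally.

Oligo(dT) priming anchors each clone at the poly(A) tail, and a 3′ read extends about 500 bases inward. The last junction, 300 bases away, falls within most reads. The optional junction lies about 3,800 bases away, over seven read lengths from the start. Even a full-length clone will not reveal it when sequenced from that end. The ratio therefore reflects the splicing fraction multiplied by a relative coverage that is essentially zero.

Internal priming at A-rich stretches, early polyadenylation or mislabelled 5′ reads could supply occasional matches, but their frequency would reflect those events rather than splicing. Bootstrapping cannot help, because every library shares the bias, and it may return a misleadingly tight interval around zero.

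The ratio will be zero or nearly so, even if the intron is removed from every transcript, and it cannot be rescaled into a useful estimate. Instead, use reads that cover the optional intron itself, from 5′ ESTs, full-length cDNAs or random-primed RNA-seq. Divide spliced reads by spliced plus retained reads, averaging the two exon–intron boundaries for retention and dropping the gap requirement, which would discard retained reads. RT-PCR with flanking primers and a no-RT control offers a direct check, allowing for preferential amplification of the shorter product.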